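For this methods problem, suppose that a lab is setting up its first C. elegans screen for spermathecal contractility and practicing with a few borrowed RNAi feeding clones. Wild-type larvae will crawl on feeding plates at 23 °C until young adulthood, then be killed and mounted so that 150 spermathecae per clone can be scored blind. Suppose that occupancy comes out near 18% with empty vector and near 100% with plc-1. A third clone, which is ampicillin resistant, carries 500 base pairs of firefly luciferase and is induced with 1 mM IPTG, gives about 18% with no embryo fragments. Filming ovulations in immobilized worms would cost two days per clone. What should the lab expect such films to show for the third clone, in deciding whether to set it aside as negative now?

Feeding RNAi depends on sequence matching, and wild-type C. elegans has no firefly luciferase gene. The third clone is therefore effectively a second negative control, and its score agrees with that. The issue is whether anything could still make its films abnormal.

A snapshot can hide a defect, because occupancy roughly reflects the time an egg spends in the spermatheca divided by the interval between ovulations. If both lengthened in proportion, occupancy would stay the same. Sampling also limits sensitivity. Treating spermathecae as independent, the standard error of the difference between two groups is √(2 × 0.18 × 0.82/150), or about 4.4 percentage points, so a modest change could escape notice. These limits could matter for a clone targeting a plausible contractility gene, but there must first be a way for the clone to affect the worm.

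An accidental match to a worm transcript is one possibility. However, effective silencing generally requires substantial stretches of near identity, which are unlikely in this insert, even against distantly related worm enzymes. Double-stranded RNA might compete with endogenous small RNA pathways, but there is no evident reason for that to alter transit and ovulation rate in just the proportions that preserve occupancy. Ampicillin resistance and IPTG induction are ordinarily shared with the empty vector, so they provide no distinguishing cause.

A general failure of RNAi or scoring is excluded by plc-1, which gave the expected near-complete trapping. Failed induction of the third clone alone would still leave normal worms. The absence of embryo fragments also argues against valves closing on eggs and severing them, a defect that occupancy alone might miss.

The lab should expect, with high confidence, films indistinguishable from empty vector, with normal oocyte entry, a stay of a few minutes in the spermatheca, and exit of an intact embryo into the uterus. The clone should be set aside as negative now, without spending the two days on filming.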